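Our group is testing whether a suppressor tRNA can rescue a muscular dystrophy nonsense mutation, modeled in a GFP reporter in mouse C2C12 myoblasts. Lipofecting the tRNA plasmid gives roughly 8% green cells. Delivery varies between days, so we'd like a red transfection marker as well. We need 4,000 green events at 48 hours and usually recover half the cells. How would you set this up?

The natural first move is to add CMV-tdTomato to the tRNA plasmid and accept any run with plenty of red cells. That could make your tRNA seem much less effective than it is. A highly active Pol II cassette can interfere with a Pol III gene carried alongside it, so that severalfold fewer cells show rescue. This happens with the genes running in tandem or toward each other. The red fraction can stay near normal, as can the glow of each rescued cell.

First, deliver tdTomato on its own plasmid. Make sure the tRNA backbone isn't already carrying a Pol II transcription unit, including one for drug selection. Should a single vector prove necessary, try driving the marker more weakly.

Second, grow enough cells for a poor outcome. For a single vector, use a temporary tenfold cushion, taking 8% down to 0.8%. Divide the events needed by both the positive fraction and the recovery: 4,000 ÷ 0.008 ÷ 0.5 comes to one million harvested cells per sample.

Third, do a trial transfection comparing the unmodified tRNA plasmid, the single vector and the plasmid pair. Hold copy number constant and make up the DNA mass with promoterless filler. Include tdTomato alone to see how leaky the reporter is, and a single vector whose marker cassette is inactive to see whether size alone has a cost.

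Fourth, analyze at about 12 hours and again at 48. Work out what percentage of all live cells are green, keeping brightness as a separate measure. Confirm that the pair matches the unmodified plasmid, and let the 48-hour percentage set your final culture size.

Your own trial should decide the matter. The effect is known only from readthrough in one human line, with nearby promoters and times up to 20 hours, so its size in mouse myoblasts at two days is uncertain.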